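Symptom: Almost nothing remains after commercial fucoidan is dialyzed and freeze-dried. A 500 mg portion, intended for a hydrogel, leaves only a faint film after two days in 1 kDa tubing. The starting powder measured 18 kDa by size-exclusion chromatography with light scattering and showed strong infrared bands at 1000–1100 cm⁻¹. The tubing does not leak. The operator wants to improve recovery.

Possible cause: The bottle may hold mostly small molecules, such as mannitol. These can produce the same infrared bands, and a product lacking fucoidan can still return a polymer-sized molecular weight, for reasons that are not established.

Diagnosis: Stop adjusting the dialysis and return to the untreated powder. Inspect its spectrum at 1210–1260 cm⁻¹, where a missing sulfate band is a strong warning. Heat 10 mg in 2 M trifluoroacetic acid for two hours at 120 °C, then dry, redissolve and filter it. Run this and an unhydrolyzed portion by anion-exchange chromatography with pulsed amperometric detection against fucose, glucose, mannitol and uronic acid standards. Fucose should account for a substantial part of the powder's mass. Obtain carbon and sulfur percentages by combustion, and estimate sulfates per sugar as 2.25 × (%S/%C). A value near zero means essentially no sulfation.

Remedy: Replace a lot that lacks fucose or sulfate, since no membrane can recover an absent polymer. If all three tests support fucoidan, investigate the membrane cutoff and handling losses.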